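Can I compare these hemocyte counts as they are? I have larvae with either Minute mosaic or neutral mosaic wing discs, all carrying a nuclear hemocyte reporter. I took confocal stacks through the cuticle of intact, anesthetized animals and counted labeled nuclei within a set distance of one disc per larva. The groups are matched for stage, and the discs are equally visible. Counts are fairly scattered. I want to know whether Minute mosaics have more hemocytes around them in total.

Best answer: Yes, go ahead with an ordinary comparison of counts.

Scatter would make me hesitate if these were dissected discs. Those carry a variable load of loosely stuck hemocytes, which can conceal a more firmly held, recruited population. In that preparation you titrate the washes, often settling on three or four gentle 10-minute ones, because skipping them leaves the background and harsh ones remove nearly everything. Labs have had mixed results with that approach, so anyone adopting it should first plot counts against wash number for negative and positive controls.

Your stacks, however, come from intact animals. Nothing was dislodged by dissection or rinsing, and loosely associated cells belong in the total you asked about.

Score the stacks blind, keeping the same distance cutoff throughout. Treat each larva as one replicate, plot every value, and fit a negative binomial model to accommodate the scatter. Account for disc size if it differs between genotypes. Give the ratio of mean counts with its confidence interval, and describe the measurement as hemocytes near the disc in vivo.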